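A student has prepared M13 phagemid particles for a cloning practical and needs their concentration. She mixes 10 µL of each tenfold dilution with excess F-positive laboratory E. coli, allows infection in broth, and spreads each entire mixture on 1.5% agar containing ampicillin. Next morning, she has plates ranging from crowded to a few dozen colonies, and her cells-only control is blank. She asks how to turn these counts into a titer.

Before converting any phage count, ask what had to happen for one particle to become visible. In a plaque assay, progeny must spread through an overlay and infect successive cells. Conventional overlays of 0.5–0.75% agar can shrink plaques and understate the titer severalfold, probably by restricting that movement. Agarose can make matters worse, giving fewer plaques of half the width or less at the same low percentage. For such assays, one starts with 0.3% ordinary agar and checks that further softening adds nothing to the count.

This student, however, is counting colonies. Infection took place in liquid, before any particle met a gel. A cell that received the phagemid acquired its selectable marker and then multiplied where it landed on the surface. No phage had to travel through agar to produce the signal. Her ordinary plates are appropriate, and she should use the usual calculation.

1. Check the cells-only control. It is blank, which supports attributing the colonies to the phagemid.
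2. Choose a dilution with roughly 30 to 300 separate colonies. Sparse plates give imprecise estimates, while crowded ones conceal overlaps.
3. Count the colonies, averaging any replicates at that dilution.
4. Divide by the volume of diluted particles represented on the plate and by the dilution. Because she spread the whole mixture, titer = colonies / (0.010 mL × dilution), with a millionfold dilution entered as 10⁻⁶.
5. Confirm that neighboring countable dilutions differ about tenfold, which checks her pipetting.
6. Report the result as transducing units per milliliter, stating the host and infection conditions.

She can use this value to prepare the practical, with no need to compare gel concentrations.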